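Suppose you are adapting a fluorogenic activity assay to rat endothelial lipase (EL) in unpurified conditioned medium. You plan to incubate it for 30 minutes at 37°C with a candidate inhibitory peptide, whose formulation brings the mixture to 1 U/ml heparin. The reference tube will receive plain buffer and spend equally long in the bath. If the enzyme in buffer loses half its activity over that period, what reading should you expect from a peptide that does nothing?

A quick prediction of zero inhibition could be badly wrong, because it assumes that both tubes decay equally fast. For unpurified human EL from HEK 293T cells, 1 U/ml heparin cuts the half-life at 37°C by roughly 40%. The cause is unknown, and for rat EL the effect is a risk to check.

1. Approximate decay as exponential. With starting activity A₀ and half-life T, the buffer tube retains B = A₀ × 2^(−t/T) at time t.

2. Let H be the half-life with heparin, and let i be the fraction of activity removed by the peptide. The sample retains S = A₀ × 2^(−t/H) × (1 − i).

3. The planned comparison therefore gives 1 − S/B = 1 − (1 − i) × 2^(t/T − t/H). This mixes the peptide's effect with any difference in half-life.

4. Set i = 0 and t = T = 30 minutes. If rat EL behaved like the human preparation, H would be about 18 minutes. Apparent inhibition would be 1 − 2^(−2/3), so an inert peptide could seem to remove about a third of the activity.

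5. Introduce a tube with the same heparin and incubation time but no peptide. It retains C = A₀ × 2^(−t/H).

6. Now 1 − S/C = i. Decay cancels, and you never need to know H.

To learn whether rat EL actually decays faster, assay it with vehicle or heparin after 0, 15 and 30 minutes at 37°C. Also spike heparin into a 30-minute vehicle aliquot just before reading. A gap that develops only with incubation indicates faster decay. An immediate drop suggests direct inhibition or readout interference, which calls for equal heparin throughout and a second substrate.

Whichever pattern appears, include tube C and report the peptide's inhibition as 1 − S/C.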